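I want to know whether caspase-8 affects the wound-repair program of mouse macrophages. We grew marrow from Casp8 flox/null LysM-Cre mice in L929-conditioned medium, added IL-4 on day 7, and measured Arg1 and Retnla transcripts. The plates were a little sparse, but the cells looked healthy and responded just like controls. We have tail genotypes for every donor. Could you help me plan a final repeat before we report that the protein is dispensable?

Your transcripts come from whichever cells survived a week of differentiation, and those may still carry caspase-8. Early myeloid progenitors need it. In flox/null marrow, a single excision may kill them, leaving cells that escaped Cre to fill the plate. Tail genotypes cannot reveal this, so test leftover macrophages first.

For the repeat, change both the donors and the medium:

1. Breed Casp8 flox/flox LysM-Cre mice and Cre-negative flox/flox littermates. Requiring two excisions may delay loss until cells tolerate it.
2. Replace the variable L929 supplement with 100 ng/mL recombinant M-CSF in complete DMEM.
3. Replate on day 6 and add IL-4 on day 7.
4. Verify deletion in these cells by PCR and immunoblot, and compare yield, macrophage markers and LDH release with controls.

Start without necrostatin-1 or Ripk3 deletion, since either could conceal a phenotype.

Results vary between laboratories, and neither the timing explanation nor the high dose has been tested directly. Pilot the whole combination, and interpret unchanged Arg1 only once you know the protein is gone.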